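Staining for CD25 and CD127 is meant to sort helper T cells into regulatory and conventional kinds. I read that cells with both, mostly conventional in blood, can look regulatory in breast tumours, possibly because they're converting. Pooling them exaggerates shared ancestry.

Then I read about bacterial typing. Purchased mice may harbour Staphylococcus aureus that matches an experimental strain at all seven genes checked, so failed colonisation looks successful. In each case, two different things answer to one description.

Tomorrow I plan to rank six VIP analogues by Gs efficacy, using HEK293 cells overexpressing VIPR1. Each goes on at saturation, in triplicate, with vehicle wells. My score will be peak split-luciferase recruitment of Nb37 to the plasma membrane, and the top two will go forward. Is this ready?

I'm also letting one identifier vouch for everything it picks up, which lets strangers into the tally. Nb37 is my staining rule or sequence type, and Gq/11 is my resident strain. VIPR1 activates it, and its brief early signal inflates the peak. If the analogues differ in Gq/11 activity, I could advance the wrong pair.

So the plan needs changing, because neither Nb37 nor KB1691 reports Gs alone from such a receptor. I'll block Gq/11 with 1 µM YM-254890 for 30 minutes and leave it in for the entire read, with a matched DMSO set beside it. The ranking will come from the vehicle-corrected responses left in the inhibited wells.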